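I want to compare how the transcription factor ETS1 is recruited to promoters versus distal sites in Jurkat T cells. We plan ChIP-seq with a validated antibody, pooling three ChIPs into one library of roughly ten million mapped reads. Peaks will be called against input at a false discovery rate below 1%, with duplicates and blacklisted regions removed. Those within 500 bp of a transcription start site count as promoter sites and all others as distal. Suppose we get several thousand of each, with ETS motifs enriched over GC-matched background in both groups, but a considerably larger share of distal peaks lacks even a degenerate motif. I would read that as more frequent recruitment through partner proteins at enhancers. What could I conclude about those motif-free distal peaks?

The plan covers several familiar problems. Input accounts for copy number and much of the fragmentation bias, while duplicate and blacklist filtering remove common artefacts. Motif enrichment over GC-matched background would support real ETS binding in both groups. However, that enrichment comes from the peaks with motifs and cannot authenticate those without them.

The interpretation thus depends on whether motif-free distal peaks represent ETS1 occupancy at all. A 1% false discovery rate seems to limit false peaks to a small number, but it concerns enrichment over input under a statistical model. Input has not undergone immunoprecipitation, so open, protein-rich chromatin that is recovered nonspecifically can pass that test. A validated antibody does not prevent this, and pooling three ChIPs into one library removes the chance to assess reproducibility.

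Would such errors affect both groups equally? There is no assurance of that. The promoter class covers about 1% of the genome and is rich in real ETS targets, whereas the distal class collects everything else, including most scattered noise. With ten million reads, weaker peaks will also have less certain summits, making nearby motifs easier to miss. Moreover, degenerate ETS motifs occur readily by chance, at rates that depend on sequence composition. A larger share of weak or spurious distal calls could therefore produce the predicted result with no difference in recruitment.

Partner recruitment remains plausible, but even real motif-free signal could reflect crosslinking to a contacting promoter, and distance from a start site does not establish that a region is an enhancer.

These peaks could be reported only as candidate distal sites lacking a recognizable ETS motif. Before interpreting them mechanistically, I would ask for separately sequenced biological replicates and a matched ChIP from ETS1-depleted cells, with the motif comparison restricted to reproducible, ETS1-dependent peaks of similar strength. An excess that persisted would support more frequent indirect association at distal sites, with partner recruitment as the hypothesis to test.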